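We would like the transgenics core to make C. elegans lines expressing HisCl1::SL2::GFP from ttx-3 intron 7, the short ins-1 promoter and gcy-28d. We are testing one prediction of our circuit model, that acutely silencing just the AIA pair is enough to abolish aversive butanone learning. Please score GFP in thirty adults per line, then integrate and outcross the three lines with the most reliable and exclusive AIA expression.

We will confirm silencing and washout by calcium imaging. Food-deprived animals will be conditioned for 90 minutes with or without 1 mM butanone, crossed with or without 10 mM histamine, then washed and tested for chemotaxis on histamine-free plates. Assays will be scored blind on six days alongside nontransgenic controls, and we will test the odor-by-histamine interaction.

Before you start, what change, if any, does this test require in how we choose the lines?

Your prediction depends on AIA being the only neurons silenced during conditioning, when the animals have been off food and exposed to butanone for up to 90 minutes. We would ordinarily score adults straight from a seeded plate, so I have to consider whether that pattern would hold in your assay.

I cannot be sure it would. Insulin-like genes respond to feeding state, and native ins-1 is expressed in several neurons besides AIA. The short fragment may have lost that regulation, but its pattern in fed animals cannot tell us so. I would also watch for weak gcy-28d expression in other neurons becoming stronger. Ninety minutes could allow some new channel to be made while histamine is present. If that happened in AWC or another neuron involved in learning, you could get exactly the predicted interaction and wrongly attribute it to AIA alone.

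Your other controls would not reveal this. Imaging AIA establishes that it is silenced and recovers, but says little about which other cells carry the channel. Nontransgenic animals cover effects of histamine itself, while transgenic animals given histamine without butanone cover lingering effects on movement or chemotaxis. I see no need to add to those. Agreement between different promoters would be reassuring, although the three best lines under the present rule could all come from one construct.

How much weight does that possibility deserve, though? It would be a serious concern with prolonged starvation or a driver known to be strongly induced by it. Here, a previously blank neuron would have to switch on the fragment and build enough channel early in a 90 minute treatment to block learning. Nothing you describe points to that, so I would not rebuild the selection around it.

What matters is whether the rule fits the claim. You predict that silencing just AIA is enough, which calls for lines that express in both AIA cells and as little else as possible. Such lines might miss a role that AIA shares with other neurons, but that is a different question. With silencing and washout verified, loss of learning would support your prediction, and normal learning would refute it.

We will therefore make no change. We will score thirty adults per line as requested, and integrate and outcross the three with the most reliable and exclusive AIA expression.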